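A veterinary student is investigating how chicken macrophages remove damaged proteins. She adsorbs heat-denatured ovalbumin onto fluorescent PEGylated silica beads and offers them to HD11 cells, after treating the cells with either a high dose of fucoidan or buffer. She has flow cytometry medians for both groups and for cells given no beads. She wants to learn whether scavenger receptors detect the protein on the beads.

Question 1. Would equal uptake in her two groups rule out scavenger receptors?

Answer. It would not. Besides blocking receptors, saturating fucoidan can promote uptake of particles that carry no protein, and the two effects may cancel. Evidence for this comes only from one mouse macrophage line and one polymer family, so she must find out whether her system behaves likewise.

Question 2. What should she run and calculate?

Answer. She needs plain and ovalbumin-coated beads side by side, each with buffer and with fucoidan titrated to saturation, on washed, viable cells without serum. After subtracting matching no-bead readings, she calculates R = fucoidan median / buffer median for each bead type in each biological replicate. She compares the responses through the interaction of coating and fucoidan on log fluorescence.

Question 3. Suppose plain beads give R well above one. How should she interpret the coated beads?

Answer. An R below one supports protein recognition, an R near one may reflect concealed blockade, and a similarly raised R offers no evidence of recognition. Identifying the receptor requires knockdown or a specific blocking antibody.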